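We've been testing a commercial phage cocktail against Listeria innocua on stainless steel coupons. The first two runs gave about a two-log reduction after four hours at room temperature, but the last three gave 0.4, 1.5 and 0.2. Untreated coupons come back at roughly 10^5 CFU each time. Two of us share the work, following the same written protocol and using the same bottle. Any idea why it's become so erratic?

I'd suspect differences in how wet the coupons are. Phage need a liquid film to reach cells, so killing largely stops once the treatment dries. Airflow, room humidity, inoculum drying time and spreading technique can all change that while control counts stay steady. Fix the inoculum drying time, cover the whole spot with a measured volume, and hold the coupons in a closed humid box. Coverage matters a lot, since missing a tenth of the cells caps your reduction at one log.

The next candidate is a falling or inconsistent dose. Decay alone fits poorly with the rebound to 1.5, but a weakened bottle would make small handling differences matter more. Titer it on your strain against the label value, and replace it if it's well down. Keep it refrigerated and make dilutions fresh in SM buffer, aiming for about 10^7 to 10^8 PFU per cm². If you reuse coupons, detergent or sanitizer residue could also be inactivating phage, which would explain why the earliest runs were best. New or thoroughly rinsed coupons will settle that.

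Your good runs could also have been inflated by phage killing cells during recovery and plating. Keep eluates cold, pellet and wash the cells promptly, and standardize the time to plating. To check, add a known number of cells to eluate from a phage-only coupon and process it as usual.

Finally, culture age and growth temperature affect Listeria's susceptibility, so start from a fresh streak of frozen stock and grow it identically each time, say for 18 hours at 30°C.

To separate these, first list the five runs by operator and coupon history. Then work side by side with one culture and one phage dilution, each doing triplicate treated and buffer-only coupons, both open and humidified. A gap between people indicates technique, while rescue by humidity indicates drying. If everything fails despite a good titer, test the culture's susceptibility in broth.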